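A veterinary microbiologist would naturally assume that a culture which leaves a lead acetate strip white for the standard three days cannot make hydrogen sulfide. Yet some isolates of the cattle bacterium Campylobacter fetus blacken it by day five. Read early, they are assigned to the wrong variety.

Any test with a closing date measures speed as well as ability. When quick performers set the date, slow ones are counted as unable. Consider a case from physiology.

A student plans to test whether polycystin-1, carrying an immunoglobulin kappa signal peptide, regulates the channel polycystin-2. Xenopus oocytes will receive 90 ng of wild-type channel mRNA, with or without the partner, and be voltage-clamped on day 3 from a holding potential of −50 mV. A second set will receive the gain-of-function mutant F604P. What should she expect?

Her recording day is the customary one for readily expressed channels. The current corresponds to the blackening of the strip, and wild-type polycystin-2 to the slow isolate. Expressed alone, it will look like a water-injected control, inviting the conclusion that it cannot conduct unaided.

The length of the delay does not carry over from bacteria. This channel is still undetectable on day 5, but the same 90 ng gives measurable current on day 7. Gradual accumulation at the surface is a plausible, unproven reason. Nor can F604P answer her question, for this polycystin-1 construct lowers the mutant's inward current while roughly doubling wild-type current. She would report an enhancer as an inhibitor.

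She should inject spare oocytes and compare wild type with and without its partner on day 7, in buffered 100 mM NaCl with no added calcium, alongside equally old water-injected cells.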